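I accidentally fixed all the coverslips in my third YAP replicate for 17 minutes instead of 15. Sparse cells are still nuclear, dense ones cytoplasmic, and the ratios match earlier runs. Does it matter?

No, it doesn't matter. Two extra minutes is well within the normal range for formaldehyde fixation, and every coverslip in that replicate got the same treatment. Your sparse and dense cells also behave as expected and the ratios match, so the staining is working.

Keep the replicate and analyze it with the others. Note the 17 minutes in your lab book and carry on with 15 next time.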